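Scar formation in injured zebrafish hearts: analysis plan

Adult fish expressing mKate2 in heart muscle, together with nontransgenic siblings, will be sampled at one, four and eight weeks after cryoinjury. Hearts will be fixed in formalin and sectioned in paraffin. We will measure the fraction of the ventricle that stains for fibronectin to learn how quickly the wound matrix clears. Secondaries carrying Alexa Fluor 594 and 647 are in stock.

Fibronectin will be detected with Alexa Fluor 647, excited near 640 nm. Native mKate2 can withstand formalin, embedding and dewaxing, so Texas Red imaging of Alexa Fluor 594 could count muscle as wound matrix.

Because survival is documented only qualitatively, in mouse airway, we will first image dewaxed, DAPI-only hearts from transgenic fish and equally injured siblings at identical settings in every channel. Extra muscle fluorescence will indicate surviving reporter. Measurement will proceed once unstained transgenic sections give almost no area above threshold in the 647 channel.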